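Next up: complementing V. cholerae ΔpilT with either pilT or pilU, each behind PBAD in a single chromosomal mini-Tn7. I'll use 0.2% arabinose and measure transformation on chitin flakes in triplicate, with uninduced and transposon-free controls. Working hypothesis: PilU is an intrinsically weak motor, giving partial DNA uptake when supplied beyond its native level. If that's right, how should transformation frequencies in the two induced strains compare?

I'm thinking first about what each strain contains. Assuming the pilT deletion is nonpolar, both retain native pilU. One construct restores the main retraction motor, while the other adds PilU on top of its usual level, which is the condition the hypothesis needs.

My main question is whether a single chromosomal copy makes enough functional PilU. If it added very little, a failure to rescue would say nothing about the motor. But 0.2% arabinose is a strong inducing dose, V. cholerae doesn't consume it as a carbon source, and PilU is a native protein being made in its own host. Rescue by pilT from the same promoter and site would also show that induction works on chitin. That wouldn't measure PilU itself, but with comparable ribosome-binding sites I see no particular reason for that construct alone to fail.

Could sugars released from chitin repress PBAD? They would have to lower cAMP–CRP activity substantially, yet competence also needs cAMP–CRP. Conditions that permit good transformation should therefore permit induction, and any modest repression would apply to both strains. Neither concern changes my prediction.

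If the hypothesis is right, I expect induced pilT to restore transformation to about the wild-type frequency, and induced pilU to give an intermediate frequency, clearly below pilT but above the transposon-free ΔpilT strain. The hypothesis doesn't fix the size of that gap. Uninduced cultures should be lower, although leaky pilT expression may give some rescue. If pilU instead stays at background while pilT rescues, I would count that against the weak-motor idea and in favour of PilU needing PilT to function, with a PilU blot as a sensible confirmation at that point.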